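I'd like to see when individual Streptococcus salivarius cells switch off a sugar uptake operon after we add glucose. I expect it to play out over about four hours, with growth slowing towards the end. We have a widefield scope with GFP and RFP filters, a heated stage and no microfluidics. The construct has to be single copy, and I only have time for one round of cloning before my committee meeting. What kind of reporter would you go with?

I would use codon-optimized mNeonGreen, or a superfolder GFP proven in streptococci, carrying your species' full ssrA tag with the last three residues changed to LDD. Although often considered stable, LDD lets mNeonGreen fade over hours in S. pyogenes, where the usual ASV ending can leave a single-copy reporter almost invisible. S. salivarius and your promoter may differ, so build an untagged version in the same round. If you can only make one strain, untagged is safer.

Insert the gene with its own ribosome binding site at the end of the native operon, before the terminator, to preserve glucose regulation.

- Grow cells in the inducing sugar and confirm that they clearly outshine the parent. Transfer them to a 1.5% agarose pad of well-buffered, low-fluorescence medium with glucose. Keep it at 37 °C with some air available for maturation.
- Image every 5 to 10 minutes, alongside a pad without glucose and the parent strain.
- Track total background-subtracted fluorescence per cell, summing daughters after division. Switch-off appears as a gradual decline with LDD, or a plateau without a tag, whereas mean brightness also falls by dilution and misleads as growth slows.

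Expect a lag from maturation, which you can estimate, along with bleaching, using untagged cells on a chloramphenicol pad. Measure LDD decay the same way, both early and late, since it may change as growth slows. Cells should dim without going dark, so you will not resolve differences of minutes. Use the phase images to check that a cell that plateaus or dims is still growing.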